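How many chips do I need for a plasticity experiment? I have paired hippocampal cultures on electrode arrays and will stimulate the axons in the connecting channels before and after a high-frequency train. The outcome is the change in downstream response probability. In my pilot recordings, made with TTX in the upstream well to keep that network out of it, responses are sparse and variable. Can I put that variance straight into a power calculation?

Normally you would size the experiment from pilot variance, but yours may describe disabled axons. Upstream TTX can wipe out most channel-evoked responses, probably by seeping to the stimulation site, even with opposing flow and healthy downstream firing. More chips will not fix that.

Redo the pilot with 50 µM each of CPP and CNQX upstream, which suppress synaptically driven bursts without stopping axonal spikes. Hold the downstream level about 2 mm higher and let things settle for 20 minutes. Confirm that upstream responses vanish and downstream ones stay near their untreated level, then calculate power from those recordings.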